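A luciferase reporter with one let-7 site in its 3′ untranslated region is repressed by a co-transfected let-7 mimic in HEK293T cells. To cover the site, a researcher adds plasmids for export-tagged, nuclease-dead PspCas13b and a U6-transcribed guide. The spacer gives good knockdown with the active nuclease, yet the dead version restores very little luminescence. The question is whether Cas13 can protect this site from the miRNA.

Supply the guide from a U1 cassette before judging protection. The reason follows from how the signal arises.

Let R be fully repressed luminescence, F the unrepressed level and p the fraction of messages shielded. Approximately, the signal is S = R + p(F − R), so p = (S − R)/(F − R). Shielding requires loaded Cas13 in the cytoplasm. Because U6 guides are mostly nuclear, p can stay small despite a good spacer and abundant exported protein.

Raising p therefore requires a capped, exported guide. Use the human U1 promoter, about 400 bp, with adenosine at +1. In place of the snRNA body, put the 30-nucleotide spacer and then the direct repeat. Stem-loop 4 must go, as must the Sm site, which would return the RNA to the nucleus. End with the native downstream stretch of about ten nucleotides and the 3′ box.

Calculate p separately for U1 and U6, obtaining R and F from each promoter's non-targeting guide with and without mimic. Expect better protection with U1. Shielding from endogenous miRNAs remains untested and would need its own check.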